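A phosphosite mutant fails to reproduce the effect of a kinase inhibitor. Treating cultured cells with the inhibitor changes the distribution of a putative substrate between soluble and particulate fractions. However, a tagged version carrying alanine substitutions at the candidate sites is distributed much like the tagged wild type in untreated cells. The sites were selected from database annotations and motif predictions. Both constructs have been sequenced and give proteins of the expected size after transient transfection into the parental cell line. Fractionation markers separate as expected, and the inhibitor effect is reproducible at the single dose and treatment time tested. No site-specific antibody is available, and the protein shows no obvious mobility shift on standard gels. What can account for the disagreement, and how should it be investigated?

The likeliest explanation is that the mutated sites do not control the redistribution, since they were never mapped in this system. First, however, fractionate both tagged proteins with and without inhibitor, blotting for the endogenous protein alongside. If both constructs shift, pursue explanations 1, 3 and 4. If tagged wild type does not, pursue 2. If only the mutant fails to shift, the sites matter, but alanine may mimic the unphosphorylated residues poorly. For example, if phosphorylation normally releases the protein, replacing a whole cluster might loosen binding enough to bypass that requirement. In that case, test smaller subsets, starting with the best kinase consensus sites.

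1. The relevant sites were missed. Map inhibitor-sensitive sites by mass spectrometry of immunoprecipitated protein, then mutate those. Phos-tag gels with a phosphatase-treated control can reveal residual phosphorylation, and truncations can locate the responsive region if coverage is poor.
2. The expression system masks the effect. Overexpression can saturate binding sites, tags can interfere, and mutants can oligomerise with endogenous protein. Express near endogenous levels in depleted cells, and try moving the tag.
3. The kinase acts through another protein. Suspect this if a mutant lacking the mapped sites still responds, and examine binding partners. A time course helps, since a response taking hours suggests an indirect route.
4. The inhibitor acts off target. Before investing in mapping, compare its dose response with that of a known substrate, and test an unrelated inhibitor or kinase depletion. Rescue by an inhibitor-resistant kinase is the strongest control.

Include phosphatase inhibitors throughout fractionation, because dephosphorylation after lysis can erase differences.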